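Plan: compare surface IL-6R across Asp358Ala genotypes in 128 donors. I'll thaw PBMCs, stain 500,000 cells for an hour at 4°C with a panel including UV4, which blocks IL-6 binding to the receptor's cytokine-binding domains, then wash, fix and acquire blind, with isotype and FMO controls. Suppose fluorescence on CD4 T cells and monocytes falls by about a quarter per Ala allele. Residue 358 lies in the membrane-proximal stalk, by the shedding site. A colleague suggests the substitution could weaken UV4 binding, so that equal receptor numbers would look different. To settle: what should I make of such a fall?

UV4 blocks IL-6 binding, which places its epitope at or near the cytokine-binding domains, whereas residue 358 sits in the flexible stalk, dozens of residues beyond them. To weaken staining, the substitution would have to form part of the epitope or reshape those independently folded domains. Neither is plausible for a single change in the stalk, and losing a quarter of the signal per allele would require a substantial loss of binding. The colleague's explanation is therefore very unlikely.

The position does fit a real change in abundance. Ala358 lies by the cleavage site and favours shedding, which leaves less receptor on the cell and more in the plasma. A stepwise fall in both CD4 T cells and monocytes is what that mechanism predicts.

I will read the fall as about 25% less surface IL-6R per Ala allele, leaving Ala/Ala donors with a little over half the Asp/Asp level. I will report the background-corrected per-allele effect and its confidence interval for each cell type, and keep UV4 in the panel.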